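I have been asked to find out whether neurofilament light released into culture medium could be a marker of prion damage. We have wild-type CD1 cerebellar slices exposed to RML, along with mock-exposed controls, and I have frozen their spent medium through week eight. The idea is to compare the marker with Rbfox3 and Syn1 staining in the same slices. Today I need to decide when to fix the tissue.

To validate a damage marker, I need tissue that has actually been damaged. These slices can keep roughly the living mouse's pace, with prion load levelling off near day 77 and neuronal and synaptic loss becoming detectable only around day 140. Fixing now would probably leave me nothing to correlate. Healthy cultures can last 168 days, so I will keep collecting medium and fix most slices on days 140 and 168. Evidence for that onset is thin, so I will check it against age-matched mocks, including a few fixed earlier.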